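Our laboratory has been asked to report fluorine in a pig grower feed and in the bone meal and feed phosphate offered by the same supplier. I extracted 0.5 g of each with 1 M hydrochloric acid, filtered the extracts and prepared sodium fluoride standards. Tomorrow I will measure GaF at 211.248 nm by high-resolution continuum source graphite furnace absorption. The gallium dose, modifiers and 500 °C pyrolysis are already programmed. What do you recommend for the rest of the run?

Analysts commonly vaporize such extracts very hot to release calcium-bound fluoride, yet this worsens accuracy. Going from 1300 to 1600 °C can turn negligible calcium interference into a loss of about 20%, probably because CaF forms, while enlarging phosphate's false signal.

Use only enough heat to make GaF efficiently. Locate the maximum for standards and extracts between 1000 and 1600 °C, then operate slightly above it, generally at 1300 °C. That loss estimate has narrow support, and some phosphate bias survives, so measure known fluoride with and without each interferent before reporting.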